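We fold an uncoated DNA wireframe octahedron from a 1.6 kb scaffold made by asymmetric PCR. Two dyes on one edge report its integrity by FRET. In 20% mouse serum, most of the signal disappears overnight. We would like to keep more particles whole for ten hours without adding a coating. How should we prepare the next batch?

A particle contributes lasting FRET only if it folds and then resists cutting, so useful output equals folding probability times survival probability. Making the scaffold with α-thio-dNTPs adds nuclease-resistant linkages, but heavy substitution lowers both terms, because misfolded particles degrade readily. The product therefore peaks early, near 15–20%, where ten-hour survival roughly doubles. Use 160 µM normal and 40 µM α-thio-dNTP for each base. PCR yield cannot locate this peak, since synthesis continues at 35–50%, where folding suffers even with surplus staples. The optimum is approximate, so check folding by microscopy against unmodified particles.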